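Can a treatment create a convincing imitation of the product you expect? In leaves engineered to make the drug precursor taxadiene, a booster enzyme raises a native compound with nearly the same chromatographic timing and main ions. Yield seems to climb, until you try the booster without the taxadiene-making enzyme. A signal that survives removal of its supposed source has another origin.

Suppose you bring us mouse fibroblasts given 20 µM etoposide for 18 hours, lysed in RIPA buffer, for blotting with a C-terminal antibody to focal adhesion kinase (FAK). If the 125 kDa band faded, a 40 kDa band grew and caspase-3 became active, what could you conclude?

Your identification would rest on size and one epitope, which related molecules can share. Etoposide, like the booster, raises a second species, so calling the band a fragment would mistake synthesis for breakdown.

DNA damage induces FAK-related non-kinase (FRNK), a separately transcribed protein identical to FAK's C-terminal portion, while FAK is independently lost. Active caspases do not connect the two changes. Report only a 40 kDa C-terminal immunoreactive band, with concurrent FAK loss and caspase activation.

Before mapping cleavage sites, send us identically treated cells in which an upstream FAK exon is disrupted, leaving FRNK's internal promoter intact. Include untreated controls. A band that appears without full-length FAK cannot be its fragment.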